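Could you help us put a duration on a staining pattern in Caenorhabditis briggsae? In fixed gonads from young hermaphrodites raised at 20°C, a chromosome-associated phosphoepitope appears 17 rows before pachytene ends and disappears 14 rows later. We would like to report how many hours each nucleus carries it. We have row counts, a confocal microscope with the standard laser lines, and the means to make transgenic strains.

The customary conversion of one row per hour would give 14 hours, but it comes from a broad average in C. elegans that hides a late slowdown. In that species, nuclei move about 1.2 rows per hour early on, 0.79 in mid-pachytene and 0.57 in the final 12 rows. Your interval would take 5 ÷ 0.79 + 9 ÷ 0.57, or about 22 hours. Treat that only as a planning figure, because the rates may not transfer to C. briggsae.

1. Make a strain expressing Dendra2-tagged histone H2B in the germline.
2. Using 405 nm light, photoconvert a band about three rows wide where staining begins. In other animals, mark a band partway through the stained region.
3. Recover the worms at 20°C and image them about 10 hours later.
4. Divide each band center's displacement by the elapsed time, using at least five gonads per region and biological replicates.
5. Divide each segment's length by its own rate, and report the sum as the duration.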